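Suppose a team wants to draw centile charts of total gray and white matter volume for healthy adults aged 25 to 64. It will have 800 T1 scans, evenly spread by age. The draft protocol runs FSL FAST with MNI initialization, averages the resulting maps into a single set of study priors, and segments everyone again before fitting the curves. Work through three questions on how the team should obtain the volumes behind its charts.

Make the first segmentation pass without priors, since everything later is built on it.

**1. Why does the draft's first pass matter if everyone is segmented twice?**

MNI initialization yields worse gray and white matter overlap with manual labels than no priors. Averaging removes only some of that error, and the rest reaches the second pass that feeds the charts. Age mismatch alone is the less likely explanation of the MNI penalty. More likely something else contributes, which could be bias in the maps, their registration or a different definition of the tissues.

**2. How should the team construct its priors?**

Divide the scans into four ten-year bands, as five-year bands perform about the same. Extract and bias-correct each brain, run FAST prior-free, and keep the partial volume maps.

Within each band, scale the scans so that pure gray matter averages 100, align them rigidly and average them. Refine this template by repeated nonlinear registration and averaging in ANTS, at 50×0×0 iterations, then 50×50×0, then 50×50×50 until the root mean square difference between successive templates levels off. Apply the final transforms to the partial volume maps and average each tissue.

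**3. How should the priors be applied, and what will improve?**

Register the correct band's priors to each participant and rerun FAST, giving the priors with `-A` and the transform with `-a`. Add `-P` to keep them in the final classification, because matching for age offers no clear advantage if it only sets the starting point. Active priors of the wrong age reduce accuracy, so verify the band assignments.

Both tissues will overlap manual labels better than with MNI initialization. Relative to no priors, gray matter improves and white matter does not clearly change. This applies across the charts' range, most securely below 40. As the charts include gray matter, the team should revise its protocol and fit the centiles to these second-pass volumes.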